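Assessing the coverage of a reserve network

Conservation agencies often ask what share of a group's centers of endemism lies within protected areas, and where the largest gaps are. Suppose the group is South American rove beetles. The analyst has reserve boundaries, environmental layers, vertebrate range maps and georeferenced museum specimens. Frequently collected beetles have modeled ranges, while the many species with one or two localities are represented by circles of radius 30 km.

One or two specimens seldom reveal the full extent of a species' range. The conventional rarity weight, the reciprocal of range area A, therefore creates false centers at collecting sites. If collectors favored reserves, protection will look better than it is. If they favored roadsides, the gaps will be misplaced. The centers must be corrected before coverage is calculated.

1. Assign every species the weight w = 1/(A + c), initially with c = 60,000 km². The size of c matters most. It must approach the ranges that poorly known beetles could really occupy, and a value near one circle's area, 2,827 km², leaves most of the distortion.

2. Add the weights within equal-area cells and designate centers, for example the top 10% of land area.

3. Build this map for c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Wide spacing is essential, since several small constants can agree on the same false centers.

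4. Select the lowest c at which circle-sized patches around collecting sites mostly disappear and small, well-documented centers survive. Excessive values drive the map toward ordinary richness. The initial figure was chosen by eye for global ant maps, without validation, and poor dispersers or smaller regions may require less.

5. Compare the result with smoothed record density. To gauge the remaining bias, fit a random forest predicting log rarity from record density, climate, elevation, biogeographic realm where it varies, and vertebrate rarity. Tune it by spatial cross-validation, then predict with density at its maximum everywhere. A substantial share of center area may drop out even after damping. Newly predicted centers are places to survey.

6. Overlay the reserves on the centers from step 4 and divide protected center area by total center area. Report how this fraction and the main gaps change with c and under the prediction in step 5.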